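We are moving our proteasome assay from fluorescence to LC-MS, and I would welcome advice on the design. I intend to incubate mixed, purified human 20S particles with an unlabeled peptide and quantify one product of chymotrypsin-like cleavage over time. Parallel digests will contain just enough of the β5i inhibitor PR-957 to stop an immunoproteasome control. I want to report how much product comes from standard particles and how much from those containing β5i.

Your mass spectrometer will see the same product whichever particle makes it, so the assignment rests on the inhibitor. Human 20S with the composition β1–β2–β5i is fully blocked only at higher PR-957 doses than immunoproteasome requires. Any product it continues to make would enter your standard total.

Run dose series with your peptide on purified standard proteasome, immunoproteasome and that intermediate, reading initial product formation by LC-MS. Include an intermediate series containing a β1 inhibitor. If your planned dose stops the intermediate, keep it.

If it does not, will more PR-957 separate the subtypes cleanly? My best guess is that it can with a peptide, so start by trying 1 µM for 30 minutes at 37°C, checking that standard β5 remains active. Then mix known amounts of standard proteasome and intermediate. The fraction of product formation lost should equal the intermediate's rate divided by the summed rates of the two assayed separately.

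Use that dose if it passes. If no selective dose exists, or the leftover cleavage responds to the β1 inhibitor, quantify β5i with an activity probe.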